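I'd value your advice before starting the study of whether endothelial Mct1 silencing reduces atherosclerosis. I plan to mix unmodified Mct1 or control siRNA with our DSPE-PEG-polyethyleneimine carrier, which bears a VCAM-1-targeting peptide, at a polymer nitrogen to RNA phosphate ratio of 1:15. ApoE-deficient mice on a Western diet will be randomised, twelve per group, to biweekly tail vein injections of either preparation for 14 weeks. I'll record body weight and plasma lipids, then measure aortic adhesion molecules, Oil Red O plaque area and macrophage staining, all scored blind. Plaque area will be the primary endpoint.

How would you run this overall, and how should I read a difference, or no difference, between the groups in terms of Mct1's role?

The siRNA's fate is largely settled in the mixing tube. A nitrogen to phosphate ratio of 1:15 supplies one amine for every fifteen RNA charges. Even with every amine protonated, the polymer could neutralise only about 7% of the RNA, and partial protonation lowers that further. Most siRNA would remain free, and any complexes would be loose and negatively charged. Polyethyleneimine needs excess nitrogen, so the figure is probably an inversion of 15:1, a 225-fold difference in polymer per dose.

After injection, free unmodified siRNA is cut by nucleases and filtered by the kidneys within minutes. It carries no targeting peptide, and little would reach the cytoplasm of aortic endothelium. Nuclease attack is a much smaller concern for properly condensed RNA, but at the stated ratio there is little packaging to protect it.

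Whatever arrives must then sustain silencing between doses. Knockdown commonly lasts days to a week or so, making twice-weekly dosing plausible and fortnightly dosing doubtful. None of the planned endpoints measures Mct1, so failed delivery would look just like an irrelevant gene.

As written, the study will most likely show similar plaque areas and say nothing about Mct1. The ratio should first be checked and corrected to about 15:1, with gel retardation, size, charge and serum protection confirmed. A short pilot in Western-diet mice should then establish tolerability, Mct1 protein loss in aortic endothelium and its duration, which sets the dosing interval. Nuclease-resistant, 2′-modified siRNA would also reduce sequence-dependent immune stimulation. The randomised study can then proceed, with knockdown checked again at the end. With verified silencing and similar lipids and weight, smaller plaques would support a role for endothelial Mct1, especially if a second siRNA agrees and plaque macrophages retain Mct1. No difference would then argue against a large effect at that degree of knockdown, while without verification it would be uninterpretable.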